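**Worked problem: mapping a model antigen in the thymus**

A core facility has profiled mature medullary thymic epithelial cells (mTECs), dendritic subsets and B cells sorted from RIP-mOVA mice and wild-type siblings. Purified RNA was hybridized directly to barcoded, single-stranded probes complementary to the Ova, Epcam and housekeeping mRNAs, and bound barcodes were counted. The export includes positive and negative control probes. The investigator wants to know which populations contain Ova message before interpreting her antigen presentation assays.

An RNA measurement identifies a potential protein source only if it reflects the sense strand. Conventional qPCR may fail this requirement because standard cDNA can represent both strands, which yield the same product. This is a possible reason why it detects Ova across antigen-presenting subsets in RIP-mOVA thymus, although RIP-OVAhi gives signal only in mature mTECs.

In this experiment, probes complementary to the mRNA bound the RNA directly. Antisense Ova cannot pair with them, and no cDNA was made. Additional strand-specific reactions are unnecessary, and the counts can be analysed in the normal way.

1. Inspect the positive controls and instrument quality flags. Set aside samples with failed hybridization or very low housekeeping counts.
2. Establish a detection threshold from the negative probes, commonly their mean plus two standard deviations. Check Ova counts in each matching wild-type population for background specific to that probe.
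3. Correct for input. Divide each background-subtracted count by the geometric mean of that sample's housekeeping counts.
4. Divide normalized Ova and Epcam by their respective values in mature mTECs. Similar small ratios are compatible with epithelial carryover, whereas an Ova ratio far above the Epcam ratio argues against it.
5. Report every population across biological replicates, giving the detection limit for negatives. Where location needs confirming, use in situ hybridization for the message alongside cell markers.
6. Compare expression with presentation. A population that lacks detectable message at adequate input, yet stimulates specific T cells without added peptide, supports antigen acquisition.

Any dendritic signal clearly above background and carryover should be accepted as sense Ova RNA. True expression in these cells is possible in this line, and their presented antigen could then be either made or acquired. The conclusions apply to the line and populations measured, so another transgenic line needs its own survey even if it uses the same promoter.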